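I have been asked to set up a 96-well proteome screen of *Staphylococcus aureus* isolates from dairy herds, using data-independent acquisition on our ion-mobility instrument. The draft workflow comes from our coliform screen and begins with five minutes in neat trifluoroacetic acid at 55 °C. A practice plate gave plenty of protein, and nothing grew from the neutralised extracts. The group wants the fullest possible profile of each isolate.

Neither check tells me how deep the profiles will be. In this species, brief acid lysis can pass both yet lose over half the peptides, and a different instrument cannot restore material missing from the digest. I will plan around bead-beating. Evidence across strains is thin, so I will first split one culture between acid and beads, in triplicate, with equal peptide loads, identical acquisition and match-between-runs off. Acid stays only if fully cleaved peptide counts, protein coverage and quantitative precision are comparable.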